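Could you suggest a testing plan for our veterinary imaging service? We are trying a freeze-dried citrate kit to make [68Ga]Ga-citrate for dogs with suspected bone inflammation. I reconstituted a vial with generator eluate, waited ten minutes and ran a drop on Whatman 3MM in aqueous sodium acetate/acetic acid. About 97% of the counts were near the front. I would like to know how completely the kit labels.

Normally one calls the front peak product, but on paper in acetate it may contain free gallium too. Unlabelled gallium can split between roughly Rf 0.2 and 0.95, so your 97% could be too high. This is not seen everywhere, and running eluate alone on your paper will test it.

For the kit, switch to iTLC-SG. Use 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid per 100 mL water, spot a few microlitres and develop for 8–10 cm.

Begin with separate eluate and product strips. Product should reach about 0.9, while eluate must stay in one peak around 0.1, with none in the product zone. Otherwise, try methanol/acetic acid (9:1) on the same support.

Split each scan between those peaks and correct for background and decay. Your labelled percentage is 100 × product counts / whole-strip counts, and above 95% is customary.

Then develop another iTLC-SG strip in acid-citrate-dextrose solution A. The percentage remaining at the origin is colloid. Record it without deducting it, as the first strip should already count it as impurity.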